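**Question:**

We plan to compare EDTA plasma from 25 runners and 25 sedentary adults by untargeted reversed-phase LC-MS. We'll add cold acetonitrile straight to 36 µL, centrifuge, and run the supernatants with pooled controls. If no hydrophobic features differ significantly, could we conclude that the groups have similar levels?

**Best answer:**

You would be judging a whole sample after discarding part of it. Cleanups can selectively remove the target, much as coarse seawater prefilters remove tiny cells, probably by entangling them in fibres. Your protein pellet probably takes bound hydrophobic metabolites with it, leaving weak, variable peaks in which a real difference could vanish. So no, that conclusion would be unsafe.

Give yourself a better chance by taking the plasma to 1% (v/v) formic acid first. This boosts both polarities and improves precision, mainly in positive mode. Vortex your 36 µL with 4 µL of 10% acid, then add 160 µL of acetonitrile, treating blanks and pools identically. A lower concentration isn't enough, and you can't rescue finished extracts by acidifying them.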